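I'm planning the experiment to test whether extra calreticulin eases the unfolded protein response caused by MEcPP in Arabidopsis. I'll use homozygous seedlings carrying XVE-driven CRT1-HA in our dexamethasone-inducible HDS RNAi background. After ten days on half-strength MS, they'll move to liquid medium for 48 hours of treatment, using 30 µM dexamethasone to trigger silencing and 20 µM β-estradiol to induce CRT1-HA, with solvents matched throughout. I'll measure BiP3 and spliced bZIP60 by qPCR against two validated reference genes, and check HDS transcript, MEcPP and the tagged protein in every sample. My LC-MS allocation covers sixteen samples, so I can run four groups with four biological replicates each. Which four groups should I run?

The result you hope for is lower BiP3 and spliced bZIP60 when estradiol is added to dexamethasone, so the groups should be chosen around what else could produce that drop. The obvious design uses your one line with solvent, dexamethasone, estradiol and both. Its weakness is that every seedling with induced calreticulin has also spent two days in 20 µM estradiol.

Some alternatives are already handled. Solvents are matched, and two validated reference genes make a normalisation artefact unlikely. If estradiol weakened silencing or lowered MEcPP, your HDS and metabolite measurements would reveal it, and the blot will show whether CRT1-HA was made.

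None of those checks would catch estradiol altering the response downstream of MEcPP. It is often treated as inert in plants, but this is a substantial dose of a lipophilic compound, and you are measuring stress signalling from a membrane. I would not say an effect is likely, only that it would look exactly like your hypothesis being right. An estradiol-only group cannot settle it, because those seedlings also induce CRT1-HA and have little stress response to suppress. You need to see what estradiol does to stressed seedlings that lack the construct.

Your parental HDS RNAi line provides that test. It needs its own comparison without estradiol, since the two lines may silence differently. The cost is losing the unstressed groups from the LC-MS allocation, but confirming that dexamethasone raises your markers only takes qPCR.

So run the CRT1-HA line with dexamethasone, the CRT1-HA line with both inducers, the parent with dexamethasone, and the parent with both, using four replicates each. Grow solvent-only seedlings of both lines alongside for qPCR alone. If estradiol lowers the markers more in the CRT1-HA line than in the parent, at comparable MEcPP, you have good support for calreticulin easing the response. I am fairly confident this is the best use of your sixteen samples.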